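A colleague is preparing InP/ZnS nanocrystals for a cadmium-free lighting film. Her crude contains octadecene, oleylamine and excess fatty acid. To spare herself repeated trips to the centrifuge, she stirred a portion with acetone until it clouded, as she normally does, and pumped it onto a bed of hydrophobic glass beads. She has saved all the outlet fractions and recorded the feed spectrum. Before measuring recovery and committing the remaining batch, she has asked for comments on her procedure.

The step to reconsider is the acetone addition. Precipitated dots do not cling to beads by themselves. They are retained inside a film of oil, and a solvent that dissolves the oil undermines that film. Ethanol has this drawback and acetone probably shares it, so check the saved loading fractions for lost material. For the next portion, use methanol to keep two liquid phases.

1. Shake crude with beads and methanol under an ultraviolet lamp. Proceed if the beads acquire a fluorescent coat, rather than leaving flocs or droplets in the liquid. This check matters because the procedure was developed for CdSe/ZnS, and its use with InP is plausible but untested.
2. Pack nonporous, octadecyl-silanized beads of 70–110 μm.
3. Inject dye and find the volume that carries out 99.5% of the integrated signal. Call it VE.
4. Flush with methanol, then deliver crude alongside methanol at no more than 10 mL/min. Begin with 2 mL of crude for a 24 mL column, leaving the last quarter of the bed dark. If particles break through, recheck wetting and load less.
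5. Rinse with about 2 VE of methanol to draw impurities from the film.
6. Follow with about 0.5 VE of ethanol. Its greater ability to dissolve oil and ligands is useful once the particles are captured and rinsed. Cut it short if the outlet fluoresces.
7. Switch to hexane and collect the glowing eluate.

Recovery is (product absorbance × product volume)/(feed absorbance × feed volume), with both readings taken at the first-exciton peak and corrected for dilution. For mass removal, evaporate the waste, dry the residue overnight at 100 °C, and divide its mass by the crude mass. She should also compare quantum yields before and after, and measure remaining ligands by gas chromatography. A reasonable goal is an automated equivalent of one precipitation and spin, with similar solvent consumption.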